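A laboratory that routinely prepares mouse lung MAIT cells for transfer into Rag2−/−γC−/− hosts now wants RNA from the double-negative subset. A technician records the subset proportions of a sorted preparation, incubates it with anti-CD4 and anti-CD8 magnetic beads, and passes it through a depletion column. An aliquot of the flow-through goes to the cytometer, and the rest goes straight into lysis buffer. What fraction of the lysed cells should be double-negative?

Start with N cells, of which a fraction d is double-negative. Let r be the fraction of double-negative cells recovered, and e the fraction of coreceptor-positive cells that escape the magnet. The flow-through contains Ndr double-negative cells and N(1 − d)e others. Dividing gives:

Double-negative fraction = dr / [dr + (1 − d)e].

As escape approaches zero, this fraction approaches one.

The derivation assumes that nothing changes between removal and measurement. That assumption is unsafe when MAIT recipients get a brief, early course of anti-CD4 and anti-CD8 and are examined after weeks of graft expansion. In those Rag2−/−γC−/− hosts, conventional T cells disappear, but all three MAIT subsets persist in roughly normal proportions, for unknown reasons.

Here, the cells are physically separated and immediately lysed. They have no opportunity to expand or change phenotype, so the ordinary expectation holds, and an efficient column yields mostly double-negative cells. The technician should confirm purity in the aliquot, using staining clones that the beads do not block, and proceed with RNA extraction.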